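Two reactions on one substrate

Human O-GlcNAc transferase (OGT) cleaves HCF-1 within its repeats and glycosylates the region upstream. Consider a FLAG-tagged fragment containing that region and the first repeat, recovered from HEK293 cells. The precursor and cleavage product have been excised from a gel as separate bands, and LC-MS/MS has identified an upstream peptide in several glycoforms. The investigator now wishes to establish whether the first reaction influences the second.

The answer depends chiefly on how cleavage is blocked. Substituting glutamate 10 of the repeat seems the gentlest way, but this residue normally weakens binding to OGT carrying UDP-GlcNAc. Even a conservative replacement tightens binding and reduces upstream glycosylation, probably by sequestering the enzyme.

Prevent docking instead. Convert threonines 17, 19, 21 and 22 to alanine, preserve the glutamate, and prepare a repeat deletion as confirmation. The upstream region recruits OGT independently, so it can still be modified. Confirm the loss of cleavage, and include UDP-GlcNAc in any binding comparison.

Express each glycoform as a fraction of the peptide's total signal, counting the unmodified form. Similar distributions in precursor, product, docking mutant and deletion indicate that cleavage has little effect. A reduction seen only with a glutamate substitution is an artifact, whereas a shift common to the docking mutant and deletion may reflect lost cleavage or lost recruitment.

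Support for this approach is limited to overexpressed single-repeat fragments, and trapping within cells is inferred. Assess differences against independent replicates.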